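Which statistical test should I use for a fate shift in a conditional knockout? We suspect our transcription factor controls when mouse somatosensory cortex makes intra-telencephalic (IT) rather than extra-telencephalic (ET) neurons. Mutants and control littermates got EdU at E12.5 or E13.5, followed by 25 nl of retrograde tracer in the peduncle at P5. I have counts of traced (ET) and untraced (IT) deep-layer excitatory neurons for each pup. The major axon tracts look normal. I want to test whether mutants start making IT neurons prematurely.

No test on those counts can establish when IT production starts. Your injection chiefly reveals neurons born at E13.5. Nearly all E12.5 neurons escape it, and they normally lack callosal labeling as well. Scoring them as IT can turn even the control birth order upside down. In mutants, any expansion of that early population would masquerade as premature IT production.

You need a signal that IT neurons actually carry, and their juvenile callosal axons provide one.

First, add an E14.5 group, taking the plug morning as E0.5. Your present dates leave out most layer 5 IT neurons and around half of those in layer 6.

Next, pilot injections directly into the corpus callosum in both genotypes. Begin 0.5 mm lateral, at 1.0 and 1.4 mm posterior to bregma, and adjust until tracer is restricted to the tract two hours later.

Then saturate the tract at P5, before major pruning. Each site gets about 460 nl of 0.5% fluorescent cholera toxin B, distributed from 1.05 to 1.35 mm deep, no faster than about 9 nl per second.

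At P10, inspect the uninjected hemisphere. Good control fills label most neurons in the upper layers and 5A, and about 30% in 5B and 6. Exclude weak fills, which mimic a shift toward ET. In each genotype, confirm little overlap with CTIP2 and almost none with a second tracer placed subcortically. This matters because a mutation could alter axon growth without changing fate.

Finally, calculate each pup's IT fraction by layer as traced EdU-positive neurons over all EdU-positive excitatory neurons. Test the interaction between genotype and birth date with a binomial mixed model that accounts for pup and litter.

Deep IT labeling may not be exhaustive, so call negatives presumptive ET. Tabulate cells lacking both tracers separately and check them for TLE4.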